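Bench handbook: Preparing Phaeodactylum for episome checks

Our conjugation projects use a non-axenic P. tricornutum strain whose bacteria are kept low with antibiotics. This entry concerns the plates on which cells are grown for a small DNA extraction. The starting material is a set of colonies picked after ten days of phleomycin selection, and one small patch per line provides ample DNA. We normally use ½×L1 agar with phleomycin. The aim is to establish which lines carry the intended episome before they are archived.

A quick decision to add LB to these plates would apply a recipient preparation step at the wrong stage. Plain agar is a handicap when diatoms are being grown for mating, where 5% LB roughly doubles both the harvest and the exconjugants from a given number of cells, even with some resident bacteria. These colonies have already been through mating and selection. No transfer into them remains to be improved, and cell supply is ample, so use the normal plates.

1. **Pour ordinary selective agar.** Autoclave 10 g agar in 500 mL water, let it cool to 50°C, and add 500 mL sterile L1 and phleomycin to 20 µg/mL. Continued selection matters because episomes can be lost without it.
2. **Patch well-separated colonies individually.** Keep several per construct, since an individual line may carry a rearranged episome. Patch the untransformed parent too, to show that the drug is working.
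3. **Grow at 18°C under lights and passage onto fresh plates.** This dilutes out donor cells and DNA carried over from the mating.
4. **Streak a sample on LB and incubate at 37°C.** This separate plate reveals surviving E. coli, whose plasmid could give a false positive in the next step. If donors grow, passage again and retest.
5. **Extract DNA from donor-free patches and transform it into E. coli.** Select for the vector's bacterial marker. Recovering the plasmid supports its maintenance as a circle in the diatom. Include a known plasmid and a no-DNA control so that failures and background can be interpreted.
6. **Compare the recovered plasmids with the original.** Use a restriction digest or sequencing, because a plasmid can retain its marker while losing other parts.
7. **Archive the lines that pass.** Record the donor test and plasmid check with each one, so that later users know what was verified.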